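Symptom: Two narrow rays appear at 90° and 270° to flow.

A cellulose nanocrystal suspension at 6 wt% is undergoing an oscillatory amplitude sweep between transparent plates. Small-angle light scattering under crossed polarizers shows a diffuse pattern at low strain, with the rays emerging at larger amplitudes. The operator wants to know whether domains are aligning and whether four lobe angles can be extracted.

Possible causes: The rays may come from elongated domains, the fixture, or the optics. Their onset at high strain settles nothing, because larger excursions also bring different glass into the beam.

Test: Unload the sample and keep the beam position, polarizers, exposure, and gain unchanged. Take images at several lower plate angles covering the whole excursion, and preferably turn the upper plate too. Do not stop at one clean image. How often instruments produce these rays is unknown, so test yours.

If any blank shows rays: Clean the optics or find a clear plate position, then rerun. Exclude remaining artifacts using fixed sectors sized from the blanks. Compute azimuthal profiles in one scattering-vector band that clears the beam stop. Report angles only if all four peaks are reproducible, opposite peaks lie about 180° apart, and modest mask changes leave them stable. Label obscured lobes unresolved, and describe the control and mask in the caption.

If all blanks are clear: Accept the rays as micron-scale structure provided they survive cleaning and reloading and follow strain reproducibly.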